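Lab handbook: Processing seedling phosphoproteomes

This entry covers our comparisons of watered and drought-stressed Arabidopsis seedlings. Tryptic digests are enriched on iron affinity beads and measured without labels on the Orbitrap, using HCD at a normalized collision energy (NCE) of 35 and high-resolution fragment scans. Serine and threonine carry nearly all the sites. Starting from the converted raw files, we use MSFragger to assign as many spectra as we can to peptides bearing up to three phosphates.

1. Take phosphate out of the variable modification list entirely. At NCE 35 most phosphates detach during fragmentation, so candidates that keep them explain few extra peaks. Listing phosphate both there and as a mass offset seems the cautious choice, but offsets alone should give around 15% more matches than that hybrid, which catches up only near NCE 25. The many positional variants may also push up the score cutoff, though that explanation is untested.

2. Turn on labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899, limited to S, T and Y. These account for zero to three phosphates on the precursor while letting bare fragments match. Doubly and triply phosphorylated peptides therefore need no variable modification either.

3. Turn on delta mass localization and enter a fragment remainder of −18.01056. A residue that sheds phosphoric acid ends up one water lighter than its unmodified form. Skip this remainder if you ever enrich for phosphotyrosine, which stays intact or loses HPO₃.

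4. Leave the diagnostic ion and peptide remainder fields blank, since this search relies on backbone fragments.

5. Leave neutral loss removal enabled, or routine water losses can pass for the remainder.

6. Have mass shifts reported as variable modifications so that later tools can read them. Run Percolator and filter at 1% FDR.

7. Assign sites with PTMProphet in lability mode, because the search cannot position several phosphates. Do not enter the phosphoric acid neutral loss here, as water losses could then point to the wrong residue.

8. Count unique peptides and confident sites, which may rise much less than spectrum matches. Open several newly assigned spectra and confirm their backbone and remainder ions.

The expected margin rests on limited human data. The chemistry should hold in plants, but you can measure our gain by searching one file both ways.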